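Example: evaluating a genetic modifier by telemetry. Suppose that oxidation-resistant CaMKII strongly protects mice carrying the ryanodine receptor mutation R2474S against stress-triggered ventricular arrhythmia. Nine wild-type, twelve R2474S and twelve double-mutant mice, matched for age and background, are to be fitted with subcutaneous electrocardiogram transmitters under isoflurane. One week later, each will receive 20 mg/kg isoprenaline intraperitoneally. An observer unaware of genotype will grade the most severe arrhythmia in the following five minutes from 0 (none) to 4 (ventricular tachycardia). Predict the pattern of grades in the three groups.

Grades should be lowest in wild-type mice, highest in R2474S mice, and substantially reduced in double mutants, towards the wild-type level. Most wild-type animals should score 0 or 1. The R2474S group should be concentrated in the higher grades, with complex ectopy and ventricular tachycardia in some animals. Double mutants should mostly show no arrhythmia or isolated ectopic beats, with an occasional higher score.

The mutation makes the ryanodine receptor prone to opening during diastole. Beta-adrenergic stimulation raises heart rate and sarcoplasmic reticulum calcium load, provoking spontaneous release. Sodium-calcium exchange converts that release into delayed afterdepolarisations, which trigger ventricular beats. Preventing CaMKII oxidation removes an amplifier of this leak, although the mutant channel remains.

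One might wonder whether an injection without exercise is enough of a challenge. It would have to leave most R2474S mice free of arrhythmia to hide the protection. However, 20 mg/kg is far above the dose needed for a maximal heart rate response in mice, and intraperitoneal isoprenaline acts within the five-minute window. The animals are also conscious and a week past anaesthesia, and all receive the same stimulus. Insufficient adrenergic drive is therefore unlikely.

Individual grades will overlap, because arrhythmias are episodic and the score records only the worst event. Even so, strong protection should be apparent in a rank-based comparison of the twelve R2474S mice with the twelve double mutants.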